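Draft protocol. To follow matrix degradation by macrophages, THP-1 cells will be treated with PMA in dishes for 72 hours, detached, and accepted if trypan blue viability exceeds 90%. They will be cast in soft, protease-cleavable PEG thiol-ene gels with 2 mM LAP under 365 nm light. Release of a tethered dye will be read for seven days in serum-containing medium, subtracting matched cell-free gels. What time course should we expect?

Comments. Serum proteases could release some dye, but the cell-free gels already account for that. I am more concerned that the cells are changed, then certified healthy, and only then put through a stressful step. A count taken before a stress says little about surviving it, and cells that have acquired a new phenotype may have lost their former tolerance.

Plastic-differentiated THP-1 macrophages can pass your trypan blue test and still die after a cure that monocytes withstand. Free radicals are the suspected cause, with lifting injury and poorly suited adhesion peptides also possible. Your curve could therefore be shallow or flatten early, suggesting that macrophages barely degrade this material when few are alive to do so. Experience varies between laboratories, and no general figure for the loss exists. I would make the macrophages inside the gel, and test the outcome:

1. Cast untreated monocytes at 5 million cells/mL in 20–40 µL gels, curing for two minutes at 10 mW/cm².
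2. Incubate each for 72 hours in 500 µL of RPMI with 10% serum and 200 nM PMA.
3. Wash at least twice, add PMA-free medium, and start the dye measurements.
4. Score live and dead cells by confocal microscopy on days 1, 3 and 7 after casting.
5. Digest spare gels and compare CD11b and CD68 with untreated encapsulated cells and dish-grown macrophages. The profile should resemble the latter.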